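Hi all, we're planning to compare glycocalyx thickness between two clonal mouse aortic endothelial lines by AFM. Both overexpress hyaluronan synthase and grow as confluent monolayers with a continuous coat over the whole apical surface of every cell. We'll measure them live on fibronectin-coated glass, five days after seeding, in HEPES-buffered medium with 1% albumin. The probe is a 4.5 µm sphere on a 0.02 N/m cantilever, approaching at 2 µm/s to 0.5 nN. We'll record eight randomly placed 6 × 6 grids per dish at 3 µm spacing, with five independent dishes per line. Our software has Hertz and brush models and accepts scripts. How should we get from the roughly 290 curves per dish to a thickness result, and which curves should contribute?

A Hertz fit alone gives stiffness and mixes coat with cell, so thickness requires the brush model. That model needs enough force to flatten the coat, but not so much that the probe senses the glass. Assuming a typical cell modulus of 1 kPa, 0.5 nN on this sphere indents the cell about 0.3 µm. This is modest over a nuclear region several micrometers tall, but substantial over margins that are often under a micrometer thick. The same load can therefore suit one part of a grid and distort another.

Using every curve is tempting because the coat is continuous, and there are indeed no bare patches to exclude. However, randomly placed grids 15 µm across will include margins, slopes and junctions. There, substrate stiffening and oblique contact can corrupt the inferred cell surface from which thickness is measured. If the clones spread differently, that error could mimic a coat difference, and averaging would not remove it. Selection should therefore follow geometry, since keeping only curves with an obvious brush would select on the outcome.

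Speed is less troubling. Fast approaches add viscous force and slow ones admit cell movement, but 2 µm/s is moderate and common to both lines.

The recommended analysis is to script a height map for each grid from the position at maximum force, then retain curves with clean baselines from the high, nearly level regions of cells, using one rule applied blind to line. Fit the high force portion of each approach with Hertz, subtract cell deformation to recover force against separation, and fit the brush length. Because a dense hyaluronan coat may resist flattening at 0.5 nN, check on the first dish of each line that the modulus plateaus as the fitting window moves upward, and raise the load if it does not. Take medians per grid and then per dish, and compare five dishes against five. This should give a dependable comparison of effective brush thickness over cell bodies, with less certainty in the absolute values.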